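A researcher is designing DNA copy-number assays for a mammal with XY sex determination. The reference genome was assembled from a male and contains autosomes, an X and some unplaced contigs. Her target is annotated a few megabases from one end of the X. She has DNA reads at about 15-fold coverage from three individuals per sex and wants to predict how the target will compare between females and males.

**Which outcomes should she allow for?**

There are three. Female:male copies may be 2:1 for X-specific sequence, 2:2 for pseudoautosomal sequence, or 0:1 for Y sequence labelled as X. Male assemblies without a named Y can carry megabases of it within other chromosomes, so coordinates cannot decide the matter.

**How can her reads distinguish them?**

She normalises each individual to its autosomal depth, keeps uncovered sites, and computes S = 1 − (mean female depth / mean male depth) in local windows. Values below −0.5 suggest X-specific sequence, and values from −0.5 to 0.5 suggest equal copies. Values above about 0.7, meaning female depth under 30% of male depth, mark candidate Y. Averaging the entire X would bury such a block.

**Would a score of 0.6 rule out Y?**

It would not. Mismapped reads add female coverage, and the cutoff can miss roughly a quarter to a third of Y fragments. She should leave the target unassigned and run PCR on both sexes. Product from every male and no female, with a working autosomal control, supports Y linkage.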